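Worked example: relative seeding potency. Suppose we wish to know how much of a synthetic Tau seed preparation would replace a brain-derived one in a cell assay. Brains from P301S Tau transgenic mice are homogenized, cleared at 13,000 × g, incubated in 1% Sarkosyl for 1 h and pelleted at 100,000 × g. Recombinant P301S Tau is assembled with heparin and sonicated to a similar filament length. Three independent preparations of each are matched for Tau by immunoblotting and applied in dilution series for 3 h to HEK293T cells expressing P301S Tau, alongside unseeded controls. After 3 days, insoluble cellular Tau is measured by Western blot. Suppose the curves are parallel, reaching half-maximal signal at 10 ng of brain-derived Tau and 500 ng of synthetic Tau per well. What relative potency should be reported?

I need the ratio of doses giving the same response, which is 500 ng divided by 10 ng, or 50. Because the curves are parallel, that ratio should hold across their shared working range.

I do wonder about the other material in a Sarkosyl pellet, since residual lipids, proteins or nucleic acids might help the brain filaments enter cells. They would need a very large effect to explain the entire gap, and I would expect differences in filament structure to matter more. But even a large contribution would leave my answer unchanged. I am asking how much of one preparation replaces the other, so anything that accompanies the native filaments is part of its potency. It would matter only if I attributed the difference specifically to Tau conformation.

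Could leftover inoculum be inflating the Western signal? It is unlikely to contribute much, because only a fraction stays with the cells, which then have three days to amplify it from their own Tau.

I would report the brain-derived preparation as about 50 times as potent per unit of Tau in this assay, giving the synthetic preparation a relative potency of 0.02. About 50 ng of synthetic Tau replaces 1 ng of brain-derived Tau.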